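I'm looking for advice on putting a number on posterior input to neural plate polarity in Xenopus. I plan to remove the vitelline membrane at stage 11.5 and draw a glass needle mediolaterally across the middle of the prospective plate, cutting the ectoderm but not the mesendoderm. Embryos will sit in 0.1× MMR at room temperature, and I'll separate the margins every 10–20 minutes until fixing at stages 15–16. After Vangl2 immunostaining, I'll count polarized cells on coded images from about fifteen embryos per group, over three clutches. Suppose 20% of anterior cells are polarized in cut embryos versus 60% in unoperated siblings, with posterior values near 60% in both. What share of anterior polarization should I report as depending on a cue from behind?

The obvious reading is that two-thirds depends on input from behind, since polarization falls by 40 percentage points from a starting value of 60%.

That would be misleading if wounding stopped the anterior tissue from becoming neural. However, neural induction is well under way by stage 11.5, and you leave intact the underlying mesendoderm, which continues to supply BMP antagonists. Anterior neural fate has little need for continuity with posterior ectoderm by then. The posterior half also borders the same repeatedly opened wound, in the same medium, and polarizes normally, which argues against general damage to neural development or Vangl2 localization.

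The straightforward reading holds. Report that about two-thirds of anterior polarization depends on continuity with the posterior ectoderm, consistent with a cue travelling forward through the plate. Give the 60% and 20% values alongside it, with uncertainty calculated from embryos and clutches. The remaining third may include input received before the cut or through the mesendoderm, so your figure describes the contribution interrupted from stage 11.5 onward.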